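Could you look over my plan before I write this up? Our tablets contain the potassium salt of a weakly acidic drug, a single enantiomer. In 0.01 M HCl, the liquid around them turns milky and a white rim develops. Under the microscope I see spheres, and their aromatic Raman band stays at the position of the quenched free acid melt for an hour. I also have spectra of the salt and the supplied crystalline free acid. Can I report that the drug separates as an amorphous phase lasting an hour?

That report could describe crystals as amorphous. Your band argues against the crystal form you measured, but another polymorph can share the melt's band position. It can also grow within droplets and preserve their outline, so the spheres may have crystallized as you watched. You need an independent test of order at each location and time.

1. Sample the tablet surface, milky liquid and rim separately, perhaps at 2, 10, 20, 40 and 60 minutes. Measure immediately while wet, looking both inside and between droplets. Log pH, because dissolving salt can neutralize the acid and redissolve the product.

2. Compare whole spectra with all three references, including the C–H region at 2850–3100 cm⁻¹. Look for shifts or shoulders absent from the melt. Average about five differently oriented reference crystals, since orientation alters intensities but not positions.

3. Most importantly, image the wet samples by second harmonic generation (SHG), even where the band matches. Crystals of a single enantiomer lack an inversion center and can give a signal, whereas amorphous material gives none from its bulk. Confirm a narrow peak at half the excitation wavelength to exclude fluorescence.

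4. Overlay the signal with a Raman image, preferably stimulated Raman for speed, because leftover salt may also light up. Rotate the polarization before accepting a dark region as negative. Without SHG equipment, use polarized microscopy or diffraction.

5. Confirm any suspected polymorph by powder X-ray diffraction, remembering that drying may change it. Repeat with fresh tablets, which may yield different forms or mixtures.

Call a sample amorphous only if its whole spectrum matches the melt and you detect no order. Evidence on how often this mistake occurs is thin, so let these checks decide for your drug. For now, report that the band differs from the reference crystal but cannot distinguish amorphous drug from another crystalline form.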